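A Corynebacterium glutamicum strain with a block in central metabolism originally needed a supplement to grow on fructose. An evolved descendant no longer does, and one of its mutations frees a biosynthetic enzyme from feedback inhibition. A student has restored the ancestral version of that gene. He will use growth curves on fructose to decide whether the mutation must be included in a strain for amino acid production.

**Most people would first grow the inoculum on fructose plus the supplement. What is the risk?**

That medium can favor new mutants that use fructose better. Feedback inhibition is easily lost, so suppressors may accumulate, survive washing, and make the mutation seem unnecessary.

**What should he do instead?**

Above all, he should replace preculture fructose with a substrate entering the same side of the block another way, keeping the supplement. Evidence for this comes from one E. coli background, so he should compare candidates for growth of both strains, retained parental phenotype, and least escape. Using fructose-free plates and few passages, he starts about eight verified colonies separately, alongside the parent. After three carbon-free washes, he inoculates fructose medium at OD600 0.01, with and without supplement, and follows each culture for at least five days.

**What would justify keeping the mutation?**

The parent should grow consistently while revertants grow only with supplement. Any unsupplemented revertant growth calls for sequencing the whole gene, then retesting and genome sequencing if it is unchanged.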